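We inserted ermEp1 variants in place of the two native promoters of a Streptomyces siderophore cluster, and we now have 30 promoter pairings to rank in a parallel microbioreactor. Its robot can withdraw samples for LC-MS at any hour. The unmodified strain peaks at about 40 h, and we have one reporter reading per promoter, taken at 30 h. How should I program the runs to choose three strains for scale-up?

Most people would load the brightest promoter pairs and stop the run at 40 h. That could discard your best strain. Constitutive replacements can start production later than native promoters and sustain it for days longer, and a single reporter reading reveals neither effect. Allow roughly half a day's delay, but verify it, since that estimate rests on little evidence.

Screen all pairings at about 90 h. Then run the leaders and the parent in triplicate, sampling every 12 h for at least 96 h, with extra draws at 16, 20 and 28 h. Extend any run that is still climbing. Report onset as the interval between the last negative and first positive samples, and rank strains at their own best harvest times.

Run native and synthetic promoter reporters on the same schedule, in the same host and medium. Calculate specific activity as (sample activity − promoterless activity) / dry biomass. This separates timing from strength. Keep unequal pairings in contention, because one strong promoter with a native-strength partner can outproduce two strong ones.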